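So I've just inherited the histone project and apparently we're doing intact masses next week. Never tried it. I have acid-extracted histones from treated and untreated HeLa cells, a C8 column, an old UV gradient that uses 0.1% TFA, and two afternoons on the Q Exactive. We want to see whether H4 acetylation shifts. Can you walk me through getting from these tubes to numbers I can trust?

Use the first afternoon to get a clean H4 spectrum and the second for the comparison, ideally with three independent cultures per condition.

1. Precipitate extracts still in acid with TCA, wash with cold acetone, and dissolve in water at 0.2 µg/µL.
2. Keep the C8, but replace TFA, which suppresses signal and forms adducts, with 0.1% difluoroacetic acid (DFA). Formic acid works with poorer separation.
3. Inject about 1 µg on a 2.1 mm column, diverting salts to waste. Start from your old gradient, or try 20 to 50% acetonitrile over 30 minutes.
4. Acquire positive profile spectra at m/z 600 to 1,500, with 140,000 resolution and three microscans. If adducts appear (+96 Da for DFA, +114 for TFA), All Ion Fragmentation at minimum energy may clear them even when in-source CID doesn't. Compare it on and off to check that H4 stays intact.
5. Average across all H4 peaks, since acetylation shifts retention, and deconvolve identically in Xtract or UniDec. Expect about 11,306 Da average for N-acetylated, dimethylated H4, with further acetyls adding 42 Da each.
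6. Express each acetylation state as a fraction of total H4. Randomise the runs, with blanks and repeated injections of a pooled sample, and trust shifts that exceed the variation between cultures.

Three methyls also add 42 Da, so include butyrate-treated cells as a positive control if you can. Keep samples cold, as oxidation (+16 Da) crowds the methyl peaks (+14 Da). If the pattern is ambiguous or you need sites, use propionylation, trypsin digestion and peptide MS/MS.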